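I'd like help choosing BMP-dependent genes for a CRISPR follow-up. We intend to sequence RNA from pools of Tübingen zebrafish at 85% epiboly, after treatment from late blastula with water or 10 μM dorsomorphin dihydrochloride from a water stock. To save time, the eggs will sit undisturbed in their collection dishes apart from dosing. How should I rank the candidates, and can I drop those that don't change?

Before ranking anything, change the preparation so that the chorions come off ahead of dosing. Your regimen dorsalizes dechorionated embryos to a moderate degree, while undisturbed eggs show a much smaller effect. That shortfall is less well established than the drug's activity, but it could cost you real targets.

Split each clutch between drug and vehicle, and dechorionate both halves alike so that handling doesn't masquerade as a drug response. At late blastula, add 20 μL of 10 mM stock per 20 mL of medium, or the same volume of water. At harvest, fix some siblings for in situ hybridization. Sequence clutches whose treated embryos have lost ventral cyp26a1 and extended strong aldh1a2 ventrally. Total cyp26a1 counts won't replace that stain, since the margin and anterior neurectoderm also express it. If a pilot with intact eggs looks flat, redo it dechorionated at 10 μM before increasing the dose.

Then fit expression against treatment with clutch as a blocking factor. Give unchanged genes lower priority without calling them BMP-independent, as the dorsalization is only moderate. Choose your CRISPR candidates from the significant genes with the largest consistent changes.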